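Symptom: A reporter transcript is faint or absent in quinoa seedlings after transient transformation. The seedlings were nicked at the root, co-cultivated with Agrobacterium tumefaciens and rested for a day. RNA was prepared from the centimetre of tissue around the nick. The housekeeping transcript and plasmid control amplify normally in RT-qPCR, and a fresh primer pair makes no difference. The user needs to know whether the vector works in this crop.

Find the expressing organ by staining whole seedlings, and then extract RNA from that organ. The wound is an unreliable guide. In young ice plant, for example, removing the root tip helps strain EHA105 transform more seedlings, yet expression appears mainly in cotyledons and roots do not stain. Cotyledons are the right harvest there, but that pattern has thin support and cannot be assumed for quinoa.

1. Deliver intron-containing GUS with your usual strain, promoter, seedling age and wounding. The intron prevents bacteria from producing the enzyme.
2. Stain at the intended harvest time, and score cotyledons, hypocotyls and roots separately.
3. Dissect the most reliably positive organ from unstained seedlings carrying your vector, blot it and freeze it immediately. Including other organs may dilute the transcript.
4. Pool a number of seedlings equal to the target mass divided by the organ mass per seedling, within the column's limit.
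5. Repeat the assay with housekeeping, no-RT and plasmid controls.

If nothing stains, troubleshoot delivery before altering the vector.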